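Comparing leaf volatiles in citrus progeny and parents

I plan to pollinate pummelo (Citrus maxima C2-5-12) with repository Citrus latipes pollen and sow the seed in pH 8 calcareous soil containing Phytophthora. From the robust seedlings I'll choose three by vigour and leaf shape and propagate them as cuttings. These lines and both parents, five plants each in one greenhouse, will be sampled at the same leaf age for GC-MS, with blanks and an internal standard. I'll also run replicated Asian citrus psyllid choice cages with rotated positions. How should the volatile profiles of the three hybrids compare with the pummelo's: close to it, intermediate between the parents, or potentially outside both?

Pummelo produces single-embryo, sexual seed, so its seedlings will not be the maternal clones that complicate many citrus crosses. Could some come from self-pollination and so resemble the mother? That is unlikely to affect your three lines. Pummelos are generally self-incompatible, you are applying the pollen yourself, and you are selecting on leaf shape, where the very large petiole wing of C. latipes gives a visible sign of paternity. Selection for vigour would also tend to remove any inbred seedlings. It is reasonable to treat the selected plants as hybrids.

Both parents carry heterozygous loci, so each seedling inherits a different combination of terpene synthases, modifying enzymes and regulators. Some compounds will be inherited roughly additively, and others will follow one parent. New combinations can also redirect shared precursors, or pair one parent's enzyme with the other's substrate, pushing a compound above or below both parental levels or yielding one undetected in either. With leaf age and greenhouse conditions matched, consistent differences among your five-plant groups should mainly reflect genotype.

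Expect three distinct profiles, each a mosaic of pummelo-like, latipes-like and intermediate levels, and potentially outside both parents for individual compounds or total volatile content. They may well fall broadly between the parents in an overall ordination, but there is no reason to expect them all to stay close to the pummelo or within the parental range compound by compound.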